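"The mutant still binds, so its binding sites are intact." That quick reading fails for a fragment of the protein Alix, which touches its partner, Gag, at two sites. With one contact broken, the other still pulls Gag out of an extract, and the damage goes unrecorded.

Likewise, two proteases trim the cell-surface protein annexin A2 to nearly equal lengths. Inhibit either, and a blot still shows trimmed protein, apparently clearing that enzyme of blame. Both assays give a positive signal as long as either of two contributors remains.

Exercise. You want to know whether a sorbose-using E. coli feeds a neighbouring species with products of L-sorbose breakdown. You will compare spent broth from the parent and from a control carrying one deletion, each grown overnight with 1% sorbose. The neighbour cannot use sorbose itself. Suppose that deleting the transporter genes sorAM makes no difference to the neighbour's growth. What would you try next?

Solution. Breakdown products can appear however the sugar enters. SorAM matches the broken contact or inhibited protease, and any other importer matches the survivor. Rejecting cross-feeding would be premature, because the control may still be digesting sorbose.

Cells without sorAM can grow on this sugar, probably using other phosphotransferase systems. Two known proteases can be inhibited together, but one deletion cannot cover several candidate importers. Rebuild the control with an in-frame deletion of sorE, whose reductase is needed for growth on sorbose. The evidence is narrow, so verify the block over 72 hours on sorbose alone. Also compare the mutant's growth in broth with and without sorbose, since inhibition could itself alter the spent medium. If necessary, seek a lower, harmless concentration before repeating the feeding test.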